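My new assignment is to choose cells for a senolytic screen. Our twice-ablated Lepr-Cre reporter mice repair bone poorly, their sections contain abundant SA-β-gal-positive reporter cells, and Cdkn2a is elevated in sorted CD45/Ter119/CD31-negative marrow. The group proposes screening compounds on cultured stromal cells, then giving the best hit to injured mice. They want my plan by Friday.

We could be screening the wrong cell. Repeated ablation produces reporter-bearing adipocytes, which probably carry most of this staining. Sorting loses most of them, so our qPCR cannot identify the stained cells.

Before ordering compounds, I'll pair SA-β-gal with perilipin and LepR staining and score adipocytes and perilipin-negative LepR-positive stroma separately. For each, I'll compare abundance and the fraction positive with controls. A stromal screen needs at least a higher fraction within stroma. If fat carries the signal, we must still test whether it is functionally senescent and hinders repair.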